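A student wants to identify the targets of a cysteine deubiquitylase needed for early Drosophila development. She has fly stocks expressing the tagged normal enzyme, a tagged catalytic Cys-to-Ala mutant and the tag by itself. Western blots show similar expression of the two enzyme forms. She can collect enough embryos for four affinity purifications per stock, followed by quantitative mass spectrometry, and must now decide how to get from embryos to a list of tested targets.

The usual approach keeps only proteins enriched in mutant over wild type, which fails if the mutation weakens substrate binding. An alanine mutant can hold free ubiquitin, and this probably obstructs the site that substrates need.

**Question 1. How can she learn what her mutant is holding?**

She should run pilot purifications from all three stocks. A starting lysis recipe uses 0.5% NP-40, 20 mM N-ethylmaleimide and Benzonase at low salt, followed by extraction and washes at 300 mM NaCl. She then probes for ubiquitin, including the 8–17 kDa range. A high-molecular-weight smear is consistent with trapped conjugates. Intense mono- or di-ubiquitin bands confined to the mutant warn her to rely on wild type. The check is worthwhile because substrate loss rests on qualitative evidence from a single enzyme, and the obstruction is inferred.

**Question 2. Suppose a protein appears in every wild-type sample and nowhere else. Should she keep it?**

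Yes, and her analysis must be built to find it. She tests wild type against tag and mutant against tag, initially requiring twofold enrichment at a 5% false discovery rate, and merges the hits. Only then does she calculate log2(mutant/wild type) from bait-normalised intensities. A positive score points to trapping, and a negative one points to binding that needs an unaltered or vacant active site. Proteins near zero remain eligible. If the mutant appears obstructed, wild-type-only proteins lead her list.

**Question 3. What would show that this protein is a substrate?**

She first verifies the interaction by reciprocal and endogenous immunoprecipitation, with ethidium bromide if DNA might link the pair. Next she isolates the protein from cells stimulated to ubiquitylate it, strips its partners with 1 M NaCl, and adds recombinant enzyme or tag alone. Enzyme-dependent loss of ubiquitin on a blot shows catalysis in vitro. Null embryos are harder to interpret, because the protein's ubiquitylation may itself depend on the enzyme being present.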